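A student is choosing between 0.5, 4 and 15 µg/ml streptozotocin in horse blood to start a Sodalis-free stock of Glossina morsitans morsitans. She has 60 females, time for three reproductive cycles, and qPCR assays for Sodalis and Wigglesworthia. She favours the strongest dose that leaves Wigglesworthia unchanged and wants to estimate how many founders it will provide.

Each female bears at most one larva per cycle, so founders cannot exceed females × productive cycles × fraction of offspring cleared. At 2.5–20 µg/ml, ovarian atrophy limits productive cycles to one, capping her yield at 60. Wigglesworthia stays unchanged, so her criterion misses this loss entirely. At 0.5 µg/ml, all three cycles remain available, raising the ceiling to 180, and cleared offspring still appear. She should therefore feed 0.5 µg/ml at every meal from emergence. Because the evidence is narrow, she should measure both terms, counting larvae against controls each cycle and screening offspring for Sodalis.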